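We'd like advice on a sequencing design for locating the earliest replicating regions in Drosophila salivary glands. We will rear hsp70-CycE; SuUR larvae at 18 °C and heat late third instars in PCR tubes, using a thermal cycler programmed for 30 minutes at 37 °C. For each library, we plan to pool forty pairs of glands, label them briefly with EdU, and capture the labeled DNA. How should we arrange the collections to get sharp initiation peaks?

A pooled library adds together the DNA made by every replicating nucleus during the label. Nuclei that have just started contribute signal near initiation sites, while those that started earlier contribute signal farther away. Peak sharpness therefore depends on how closely the nuclei start together.

In your stock, 37 °C scatters the starts, with roughly two to three hours needed for all nuclei to label. Early pools would contain little labeled DNA, and later pools would blend stages that you couldn't separate afterward. A 35 °C pulse has every nucleus replicating by 90 minutes, so temperature is the main thing to change.

1. Keep rearing at 18 °C and select larvae shortly before pupation, when little natural replication remains.
2. Program 30 minutes at 35 °C. Turn off the heated lid, and check the temperature with a probe inside a tube, since the larvae may not experience what the display shows.
3. Move the larvae to room temperature and count from the end of the pulse. Stagger small batches so that dissection doesn't stretch the collection window.
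4. Dissect one set at 70 minutes, for the first nuclei entering S phase, and another at 90 minutes, for all nuclei replicating.
5. Label in 4 µM EdU for 7–10 minutes and fix immediately.
6. Before making libraries, confirm the timing in your cycler by imaging glands from both collections alongside stage-matched unshocked larvae, which should not label fully. Score the patterns too, because a completely labeled gland can still contain mixed stages.

Expect some blurring to remain, as the synchrony is incomplete. Don't extend the series to late replication, since induced S phase appears to stall midway and can't be identified beyond about three hours.

Once the images confirm the timing, call your earliest regions from the 70-minute pools and use the 90-minute pools to follow their spread.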